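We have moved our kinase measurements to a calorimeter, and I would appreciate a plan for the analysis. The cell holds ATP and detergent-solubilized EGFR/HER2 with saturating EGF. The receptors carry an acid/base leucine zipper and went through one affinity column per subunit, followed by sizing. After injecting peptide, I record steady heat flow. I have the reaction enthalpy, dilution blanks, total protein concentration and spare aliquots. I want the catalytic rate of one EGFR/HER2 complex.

Divide the blank-corrected heat flow by the molar reaction enthalpy and the moles of dimer in the cell. Call this k_obs. It includes heat from every active species, and your sample may contain as many EGFR homodimers as heterodimers. EGF strongly favors them, and they can persist through zippers, both columns and sizing. How often this happens is poorly known, so spend your spare aliquots on composition.

Start with quantitative mass spectrometry to obtain R, the moles of EGFR per mole of HER2. Provided there are just two species, the heterodimer share is f = 2/(R + 1). A ratio of three means that only half your complexes contain HER2. Test the leading and trailing sizing fractions too.

Support that estimate in two ways. Follow differently colored fluorescent receptors through gel filtration, with and without ligand and zipper, to see whether EGFR pairs unaided while HER2 needs the tether. Then classify cryo-EM particles into tilted heterodimers and homodimers perpendicular to the micelle, taking rough counts before rejecting any classes.

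Next, run EGFR homodimers in the calorimeter with identical buffer, temperature, EGF and substrates to get k_EE. The rate you want is [k_obs − (1 − f) × k_EE]/f, with the uncertainty in f carried through. Skipping this step inflates the answer if homodimers are faster and depresses it if they are slower.

The equation assumes that the species work independently, which remains untested. Check it using EGFR with a flexible linker in place of its dimerization arm (precursor residues 266–281), which loses self-pairing but still supports HER2 binding and phosphorylation. The equivalent HER2 replacement (270–285) impairs both and supplies a negative control. Measure composition again for each, since their use in purified assays is unproven.

Label the result as turnover of zippered receptors in detergent, because cellular contacts are transient.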